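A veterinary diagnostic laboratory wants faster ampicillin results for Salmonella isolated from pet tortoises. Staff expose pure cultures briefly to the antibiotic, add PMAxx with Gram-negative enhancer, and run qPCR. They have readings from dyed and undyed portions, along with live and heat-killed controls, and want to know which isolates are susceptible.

Ordinarily, lost signal is read as susceptibility, but it measures permeability. Roughly, signal equals total DNA times the fraction excluding dye. In E. coli, ampicillin plus enhancer can collapse that fraction despite resistance, whereas tetracycline needs enhancer to reveal susceptibility. Drug-free controls, live or heated, cannot detect either effect.

Therefore, for each drug, expose known resistant and susceptible Salmonella, then stain with and without enhancer. Keep whichever condition preserves only the resistant signal. The E. coli evidence is slight and transfer to Salmonella is unestablished, so verify by broth microdilution.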